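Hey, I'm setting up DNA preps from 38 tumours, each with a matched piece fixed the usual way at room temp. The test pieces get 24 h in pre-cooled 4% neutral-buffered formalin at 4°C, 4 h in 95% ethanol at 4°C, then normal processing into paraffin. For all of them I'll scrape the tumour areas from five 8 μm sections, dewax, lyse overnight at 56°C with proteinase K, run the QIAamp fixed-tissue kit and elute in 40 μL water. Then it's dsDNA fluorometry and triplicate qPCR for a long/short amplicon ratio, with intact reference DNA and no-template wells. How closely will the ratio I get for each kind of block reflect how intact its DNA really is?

A long/short ratio counts templates that the polymerase can copy from end to end, and long amplicons usually suffer more from inhibitors. So if cold and standard processing left different amounts of protein or solvent in the eluate, a purity difference could look like an integrity difference.

There is little room for that here, though. Both pieces meet the same kinds of reagent, end up in paraffin, and get the same dewaxing, overnight proteinase K digestion and silica column washes. Free formalin and the extra ethanol are gone long before elution, and any wash buffer carryover comes from the kit, so it has no reason to favour either arm. Diluting to equal input reduces it further, and dsDNA fluorometry is fairly insensitive to the contaminants that distort absorbance. Any remaining purity effect should be small beside formalin damage, which can cut long-amplicon yield severalfold.

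The ratio should therefore track usable DNA integrity well, and about equally well in both kinds of block. It is a relative measure at your chosen amplicon lengths, with strand breaks and polymerase-blocking lesions both counting as damage. Normalise to the intact reference and compare within each tumour pair. As a rough guide, triplicates leave 10–20% noise on an individual ratio, which 38 pairs will average down nicely. I'd expect higher ratios from the cold-fixed blocks, and you can read that as better-preserved DNA.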